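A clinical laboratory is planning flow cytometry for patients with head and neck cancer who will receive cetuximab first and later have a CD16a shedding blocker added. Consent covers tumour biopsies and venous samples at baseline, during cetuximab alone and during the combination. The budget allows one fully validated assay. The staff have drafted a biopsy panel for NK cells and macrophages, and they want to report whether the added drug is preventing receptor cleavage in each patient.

Consider a cell that delivers CD16a to its surface at rate p, sheds it with rate constant s and internalises it with rate constant k. Its steady level is p/(s + k). Reducing s reliably raises that level only if p and k stay roughly unchanged.

A biopsy offers no such assurance. Coated targets and local cytokines may alter both terms, which probably explains why tumour NK cells and macrophages in humanised mice can lose staining under effective treatment. Blood NK cells in those animals behave more simply, losing CD16a with cetuximab and keeping it when the blocker is added.

The assay to validate first is therefore the blood one. Stain fresh samples cold with a non-competing clone, gate live CD45⁺CD3⁻CD56⁺ singlets without myeloid cells or any CD16 criterion, and calculate the CD16a⁺ percentage against a fluorescence-minus-one control.

Transfer from limited mouse evidence to patients is uncertain. Check that each patient's percentage falls from baseline on cetuximab, then look for recovery on the combination. Without that initial fall, rescue cannot be assessed.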